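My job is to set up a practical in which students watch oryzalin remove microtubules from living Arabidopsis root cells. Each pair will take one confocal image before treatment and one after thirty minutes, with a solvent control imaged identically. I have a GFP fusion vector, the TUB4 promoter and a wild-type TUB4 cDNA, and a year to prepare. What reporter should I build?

Bleaching is the familiar worry when a signal is supposed to vanish, but two exposures and a matched control take care of that.

I'm more concerned that the demonstration needs the label to begin inside the polymer. A tagged subunit can be expressed perfectly well in a tissue that scarcely incorporates it, and protein that never assembled looks just like protein released by disassembly.

Simply joining the parts in my freezer would put me in that position. Wild-type GFP-TUB4 marks shoot microtubules, but in roots it stays in the cytosol. Students would see haze before treatment and haze afterwards, and might decide that oryzalin does nothing.

So I'll mutate the cDNA first, replacing Thr166 with alanine, numbered from tubulin's first methionine. This gives strong root labelling, probably through escape from phosphorylation, with no growth defects reported under the native promoter. I'll put GFP at the N-terminus and use about 1.5 kb of TUB4 upstream sequence. Then I'll inspect untreated roots from about ten independent lines, and bulk up seed from a normally growing T166A line with filaments that a beginner couldn't miss.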